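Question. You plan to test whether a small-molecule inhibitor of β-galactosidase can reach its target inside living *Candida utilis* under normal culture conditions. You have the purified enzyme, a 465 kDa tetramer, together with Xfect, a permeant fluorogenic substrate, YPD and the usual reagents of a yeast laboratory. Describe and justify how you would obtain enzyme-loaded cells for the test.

Model answer. The task requires moving something very large across a natural boundary, and it is tempting to take the boundary away. However, exclusion inferred from size is only a hypothesis. If it is false, removal adds work and makes the system less representative without improving delivery.

The boundary in this case is the cell wall. Spheroplasts are easily damaged, and leaky ones could admit an inhibitor that normal cells exclude, making it appear more permeant than it is.

There is no need to take that risk. It is an empirical fact, so far without a mechanism, that Xfect delivers comparable β-galactosidase activity to intact cells and spheroplasts of this yeast. I would therefore retain the wall and control buffer and growth phase, since early-log cells in MES give well over twice the activity of the standard PBS procedure.

I would harvest from YPD below OD600 1 and resuspend washed cells at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, omitting salt. After complexing 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, I would incubate it with the cells for 60 minutes. Finally, I would wash them, inactivate surface enzyme briefly in 50 mM citrate, pH 4.0, and return them immediately to PBS.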